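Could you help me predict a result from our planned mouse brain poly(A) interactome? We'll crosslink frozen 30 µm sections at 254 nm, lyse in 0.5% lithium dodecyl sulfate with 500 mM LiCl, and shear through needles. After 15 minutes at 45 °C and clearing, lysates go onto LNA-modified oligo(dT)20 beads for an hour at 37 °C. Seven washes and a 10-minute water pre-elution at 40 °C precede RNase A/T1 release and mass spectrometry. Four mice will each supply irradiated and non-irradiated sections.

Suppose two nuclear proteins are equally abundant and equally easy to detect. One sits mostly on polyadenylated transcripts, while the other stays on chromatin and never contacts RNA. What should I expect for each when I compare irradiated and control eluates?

The most plausible route to a misleading result would be genomic DNA reaching the beads through its A-rich tracts. If UV attached the chromatin protein to that DNA, the protein could appear enriched while the non-irradiated control stayed clean.

Several unfavourable steps would have to succeed together, however. Proteins crosslink much less efficiently to duplex DNA than to single-stranded RNA at 254 nm. Heating to 45 °C in 500 mM LiCl leaves genomic DNA essentially double-stranded and poorly available to the probe, while shearing reduces entanglement. The washes and warm water pre-elution then remove weakly paired material, and RNase A/T1 selectively releases proteins tethered through RNA. Traces of DNA may survive, but are unlikely to deliver enough crosslinked protein for reproducible enrichment. Indirect recovery through protein partners is also unlikely, because dodecyl sulfate disrupts those contacts.

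The protein on polyadenylated transcripts should therefore be clearly enriched in irradiated eluates across the four mice, assuming ordinary contacts with RNA bases. The chromatin protein should be undetected or at similarly low background in both eluates, giving a ratio near one if it can be quantified.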